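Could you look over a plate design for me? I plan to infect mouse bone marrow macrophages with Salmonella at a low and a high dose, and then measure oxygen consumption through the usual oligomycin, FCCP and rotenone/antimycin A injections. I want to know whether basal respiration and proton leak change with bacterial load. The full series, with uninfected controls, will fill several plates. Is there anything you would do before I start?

Spend one plate checking your background. In human macrophages heavily infected with live Mycobacterium tuberculosis, FCCP inflates the later rotenone/antimycin A reading so much that subtracting it makes basal respiration and proton leak negative. If your mouse cells respond similarly to Salmonella, the usual subtraction would understate both of your endpoints.

Plate uninfected and high-dose cells. After baseline and oligomycin, give half of each group FCCP and half vehicle, and then give everything rotenone/antimycin A. Compare the final rates with each other and with baseline.

If FCCP and vehicle wells agree and end below baseline, the ordinary calculation is right, and you need no additional plates.

If the FCCP wells end higher, even while staying below baseline, give every dose and the uninfected control their own vehicle wells throughout the series. Subtract each group's final vehicle rate from its baseline for basal respiration, and from its post-oligomycin rate for proton leak.

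Run that pilot first, and let it set the layout for the rest.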